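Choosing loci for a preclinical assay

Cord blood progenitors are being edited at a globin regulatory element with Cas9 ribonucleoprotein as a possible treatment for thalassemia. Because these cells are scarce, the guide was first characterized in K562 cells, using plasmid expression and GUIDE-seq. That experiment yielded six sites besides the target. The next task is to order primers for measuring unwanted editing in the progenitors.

Order primers for two lists together: the six observed sites and all those returned by a homology tool such as COSMID, allowing three mismatches across the 19 bases nearest the PAM. Expect dozens, and retain candidates that were silent in K562. Sequence each deeply in progenitors given the intended treatment and in unedited cells from the same donor. Although plasmids usually cause more stray cutting, susceptibility can shift between systems, and infrequent cuts escape capture. All six could prove negative while a predicted locus carries indels. Evidence for such misses is limited, and the full panel checks your own case.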